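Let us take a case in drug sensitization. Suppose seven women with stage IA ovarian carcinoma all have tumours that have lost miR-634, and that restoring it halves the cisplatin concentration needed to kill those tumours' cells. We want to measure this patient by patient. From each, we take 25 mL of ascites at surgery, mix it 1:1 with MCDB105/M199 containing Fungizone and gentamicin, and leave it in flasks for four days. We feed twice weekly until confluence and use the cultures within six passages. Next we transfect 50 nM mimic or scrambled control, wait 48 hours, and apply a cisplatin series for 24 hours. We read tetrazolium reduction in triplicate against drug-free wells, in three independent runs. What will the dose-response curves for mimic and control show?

The detail to notice is the stage. Stage IA means that the tumour is confined to one ovary, with an intact capsule and no malignant cells found in ascites or washings. Finding them would make it stage IC. Even if we can collect 25 mL, we are sampling mesothelial cells and leukocytes, with essentially no carcinoma.

With advanced disease, we would ask whether normal cells might outgrow the tumour cells. Here they have the flask from the start. Mesothelial cells attach and grow well in this medium, forming a cobblestone layer that we could easily mistake for epithelium.

Our curves will therefore show the cisplatin response of benign cells. Since these have no reason to share the tumour's loss of miR-634, the mimic and control curves may lie close together, and any shift would not measure the twofold sensitization of the tumours. To see that, we should culture cells from the resected tumours themselves and confirm their identity, ideally by a mutation known from each tumour, before transfecting.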